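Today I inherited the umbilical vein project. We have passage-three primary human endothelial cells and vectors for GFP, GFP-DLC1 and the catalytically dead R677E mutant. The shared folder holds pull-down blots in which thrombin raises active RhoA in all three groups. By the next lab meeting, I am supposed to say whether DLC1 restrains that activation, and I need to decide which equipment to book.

I should book the total internal reflection fluorescence (TIRF) microscope and add dT-2xrGBD to each group. This probe moves to endogenous Rho-GTP, and TIRF isolates its arrival at the basal membrane. DLC1 can silence that pool while the cellular total stays high, so those blots cannot settle the question. I will film before and after thrombin, subtract background, and express each footprint's mean brightness relative to its own resting average. At about 2 minutes, a rise with GFP and R677E but little with wild-type DLC1 would indicate GAP-dependent inhibition.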